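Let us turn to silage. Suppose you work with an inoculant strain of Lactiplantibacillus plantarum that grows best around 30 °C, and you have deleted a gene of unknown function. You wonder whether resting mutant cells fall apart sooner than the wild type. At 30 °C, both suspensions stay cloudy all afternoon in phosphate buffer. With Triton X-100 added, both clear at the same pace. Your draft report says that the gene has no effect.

A specialist would notice that you have only seen substantial lysis after permeabilizing the membrane. Any difference depending on that membrane may have been wiped out. And your cloudy suspensions? They hardly lysed, so they could hardly differ.

You need to hurry the cells along without detergent, so warm them. Draw a square with 30 and 37 °C down the side, and zero and 0.05% Triton across the top. Now circle the warm, detergent-free corner. Run all four, but make that a main comparison.

Take at least three independent exponential cultures per strain, wash them, and suspend them at OD600 0.7 in 50 mM potassium phosphate, pH 7.0. Split each four ways and read every quarter hour until lysis is appreciable. Percentage lysis is 100 × (1 − ODt/OD0), with blanks subtracted. Within each corner, ask whether the gap exceeds culture variation and returns another day.

A gap only without Triton hints at the membrane. Our evidence is thin and comes from lactococci, so check that warming helps your organism, and test silage before making claims about silage.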